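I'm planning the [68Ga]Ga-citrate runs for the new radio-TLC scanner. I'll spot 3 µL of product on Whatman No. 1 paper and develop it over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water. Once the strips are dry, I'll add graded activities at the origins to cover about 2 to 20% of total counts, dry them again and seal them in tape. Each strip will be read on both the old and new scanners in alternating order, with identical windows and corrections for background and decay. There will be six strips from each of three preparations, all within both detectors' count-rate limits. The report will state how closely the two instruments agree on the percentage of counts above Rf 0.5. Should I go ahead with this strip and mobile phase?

The activity on your strips may include gallium citrate, weakly bound gallium and hydrolysed material, and paper developed in acetate buffer may not separate them perfectly. Acetate can itself bind gallium, so the counts above Rf 0.5 need not all be citrate, though results differ between labs on whether free gallium runs that far on paper. That would matter if you were certifying radiochemical purity. Here, though, both scanners read the same finished strip, so whatever the chemistry does, it presents them with the same distribution of activity.

What could mislead you is a change in that distribution between readings, and I see little opportunity for one. The origin spikes go on after development, so they cannot be carried up by the mobile phase. Drying stops further migration, the gallium is not volatile, and the tape prevents it from rubbing off. Both regions decay with the same 68 minute half-life, which leaves their ratio unchanged. Your corrections deal with background and decay, while alternating the order shares the poorer counting statistics of the second reading between the instruments.

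The detectors could differ in dead-time losses at the hottest spot, but you are staying within both count-rate limits. They may also differ in how much the energetic positrons broaden each peak. With the spikes 5 cm from the dividing line and citrate expected to run well beyond it, I would expect little spillover, and any difference that remains is part of the instrument agreement you want to measure.

Graded spikes also avoid the weakness of comparing only strips that all read close to 100%. Eighteen strips from three preparations should give a useful picture of agreement from roughly 80 to 98%, and I am confident the design supports the statement you intend to report. Yes, go ahead with this strip and mobile phase as planned.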